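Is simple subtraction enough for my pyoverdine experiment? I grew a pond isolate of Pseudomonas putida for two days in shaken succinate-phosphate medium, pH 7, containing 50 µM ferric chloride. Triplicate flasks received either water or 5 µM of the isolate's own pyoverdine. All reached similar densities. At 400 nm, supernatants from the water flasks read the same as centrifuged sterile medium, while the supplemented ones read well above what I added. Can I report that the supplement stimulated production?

Yes, provided the difference holds across your replicates.

The time to worry about this comparison is when the untreated cells are already making plenty of pyoverdine. That can happen with around 2 µM ferric chloride in neutral phosphate medium, where the iron is poorly available. Added pyoverdine then feeds the cells iron and can appear to suppress synthesis. The remedy in that case is fresh ferrous sulfate, added after the pyoverdine, to obtain a repressed control.

Your water controls grew normally and left no detectable pigment. They are already repressed, so you have no reason to change salts. Analyze what you have as follows.

1. Make sure every sample was cleared of cells and precipitate in the same way, since particles add apparent absorbance.
2. Use the centrifuged sterile medium as your blank at 400 nm, with a 1 cm cuvette. Dilute anything beyond the instrument's linear range in the same medium, and keep the sample pH consistent.
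3. Divide each absorbance by 0.019 and multiply by any dilution factor to obtain total pyoverdine in µM.
4. Subtract 5 µM from each supplemented flask and nothing from the controls. This estimates net synthesis.
5. Compare the groups, treating each flask as one replicate. Show the individual values and the difference between means with its confidence interval.
6. Report the culture densities too, so readers can see that extra growth does not explain the extra pigment.

If net synthesis is clearly higher with the supplement, write that added pyoverdine stimulated production in this isolate under these conditions, and state the iron salt and concentration. Pyoverdine binds iron one-to-one, so your dose could bind at most a tenth of the total. Keep any claim about mechanism modest, though, because an endpoint absorbance cannot establish that a receptor carries the signal.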